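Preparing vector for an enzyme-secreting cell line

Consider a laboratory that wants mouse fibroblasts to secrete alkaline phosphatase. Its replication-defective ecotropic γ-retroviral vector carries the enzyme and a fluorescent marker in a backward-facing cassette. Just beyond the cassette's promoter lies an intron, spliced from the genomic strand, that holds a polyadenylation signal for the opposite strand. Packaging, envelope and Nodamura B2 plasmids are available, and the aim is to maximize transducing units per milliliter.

Two remedies for one problem need not add up. Early termination within the intron already prevents double-stranded RNA, so B2, which suppresses the response to that RNA, should be omitted by default. Including it can lower titer. Because support for this effect is narrow, confirm it in at least three paired batches, substituting empty plasmid for B2. Persistently poor yield suggests rival splice sites near the packaging signal. When VSV-G is the envelope, spliced progeny may also transduce the producer cells and restore the opposing transcript.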